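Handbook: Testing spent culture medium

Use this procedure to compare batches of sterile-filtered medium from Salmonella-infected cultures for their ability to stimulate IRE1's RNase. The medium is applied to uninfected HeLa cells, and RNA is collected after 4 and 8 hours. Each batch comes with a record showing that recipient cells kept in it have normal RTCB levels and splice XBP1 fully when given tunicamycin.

Most people reach first for XBP1 RT-PCR, and it suits this job. False negatives become a concern when cells cannot rejoin cleaved RNA, as may happen when infection lowers RTCB. Such cells need early phospho-IRE1 blots, because kinase signalling can persist. Experience differs between labs, so check that directly if you move to infected cells. These recipients demonstrably splice in the test medium, so proceed normally.

1. Include recipients given mock-culture medium at both times, because nutrient depletion can itself cause stress.
2. Run a tunicamycin well, so that a failed assay is recognisable.
3. Reverse-transcribe equal amounts of RNA and amplify across the XBP1 intron, which captures both forms together.
4. Resolve the products on a 3% agarose gel, since they differ by only 26 base pairs.
5. Calculate spliced signal divided by the sum of both forms, which allows comparison between lanes.
6. Score reproducible increases over mock as RNase activation, confirming dependence by IRE1 knockdown. Record flat batches as causing no detectable RNase activation, since splicing capacity is already established.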